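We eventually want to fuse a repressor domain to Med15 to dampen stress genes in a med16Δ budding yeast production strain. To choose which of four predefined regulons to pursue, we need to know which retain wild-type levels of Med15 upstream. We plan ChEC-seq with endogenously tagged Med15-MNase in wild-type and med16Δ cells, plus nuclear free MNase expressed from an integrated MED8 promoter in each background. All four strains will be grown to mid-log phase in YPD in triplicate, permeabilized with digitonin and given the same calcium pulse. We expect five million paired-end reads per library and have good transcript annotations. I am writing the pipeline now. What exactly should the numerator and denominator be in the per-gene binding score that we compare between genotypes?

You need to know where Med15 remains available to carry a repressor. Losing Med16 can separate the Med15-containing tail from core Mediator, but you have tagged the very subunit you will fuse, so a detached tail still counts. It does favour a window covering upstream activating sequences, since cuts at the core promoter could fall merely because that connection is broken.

What must the denominator share with that window? Ideally it has the same enzyme dose, the same digestion and similarly open DNA, differing only in recruitment. Free MNase comes from another strain and another promoter, whose output could itself respond to losing a Mediator subunit. A changed dose can alter the pattern of recovered fragments even at equal depth, so dividing by it risks inventing a difference between genotypes. Nothing stated tells us how large that would be or which way it would run. Only inspecting the control libraries will show that.

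A region within the Med15 library meets the first two requirements automatically. Gene bodies are mostly wrapped in nucleosomes, whereas transcription end sites tend to be open without recruiting Mediator, and your annotations locate them.

I would therefore divide Med15-MNase signal in the 500 bases upstream of each transcription start by the same library's signal in a 500-base window centred on that gene's end site. Take log2, average replicates, and compare genotypes within each regulon. Calculate the score for free MNase as a separate negative control, and blot Med15-MNase in both backgrounds, since a scarcer fusion would make reduced signal ambiguous. I am reasonably confident this will identify preserved enrichment, although small losses could escape it.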